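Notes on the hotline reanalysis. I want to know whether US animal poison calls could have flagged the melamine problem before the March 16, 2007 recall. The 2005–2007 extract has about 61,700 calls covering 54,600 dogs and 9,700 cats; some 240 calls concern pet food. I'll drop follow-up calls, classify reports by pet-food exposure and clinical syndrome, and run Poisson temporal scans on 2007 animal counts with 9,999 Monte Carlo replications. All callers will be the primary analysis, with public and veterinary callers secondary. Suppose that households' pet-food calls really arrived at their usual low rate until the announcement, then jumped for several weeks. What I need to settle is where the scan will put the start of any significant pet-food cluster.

A temporal scan selects the window in which observed counts most convincingly exceed expected counts. Spread over three years, 240 pet-food calls average about one and a half per week, and the background must be lower because that total includes the surge. Adding quiet days before the jump raises a window's expected count while contributing few cases, so the likelihood favours a start at the jump.

Animals in one household share food and are reported together, which violates Poisson independence and could create an earlier signal. The extract, however, contains about 64,300 animals in 61,700 calls, or only 1.04 per call. Pet-food calls may involve more, but a false cluster would require an unusually large household or several multi-animal calls close together during the quiet period. That is possible in a sparse syndrome subgroup, but unlikely to rival several weeks of elevated calling. The likelier effect is somewhat overstated significance with little change in timing. Any small early cluster can be checked by counting each call once.

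Time resolution could also move the apparent start. Monthly bins could label it March 1, and weekly bins could place it several days before the announcement. Likewise, symptom-onset dates would backdate reports that the hotline had not yet received. With daily call dates these effects disappear, leaving only a chance shift of a few days if a background call happens to fall just before the surge.

The significant pet-food cluster should therefore start on March 16, 2007, or within a few days afterward, and extend over the following weeks. The public-caller analysis should agree, while the veterinary subset may give a less precise boundary or no significant cluster. Under the stated pattern, the scan detects the response to the recall announcement and provides no evidence that these calls would have given advance warning.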